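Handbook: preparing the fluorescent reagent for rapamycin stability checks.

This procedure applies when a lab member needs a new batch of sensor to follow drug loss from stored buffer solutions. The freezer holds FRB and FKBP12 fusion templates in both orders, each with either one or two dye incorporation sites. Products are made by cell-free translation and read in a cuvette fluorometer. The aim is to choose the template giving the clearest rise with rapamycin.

Picking the darkest product can select a poor sensor, because only quenching that binding releases becomes signal.

1. Take the FRB-first template. Quenching needs contact, and FRB supplies four tryptophans against one in FKBP12.
2. Label only the N-terminal site. Unlike in some antibody sensors, a linker dye can weaken the response here, perhaps through persistent quenching between dyes.
3. Divide fluorescence with 1 µM rapamycin by that with solvent alone, expecting up to about 1.5. Few layouts have been examined, so make any alternative earn its place on this ratio.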